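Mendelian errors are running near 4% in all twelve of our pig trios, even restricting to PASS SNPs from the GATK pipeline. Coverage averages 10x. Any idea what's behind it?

The likeliest cause is ordinary genotype error at 10x. PASS says a site is probably variable, but nothing about each animal's genotype. At that average, many calls rest on five or six reads or fewer, so heterozygotes get called homozygous, and each trio has three chances to go wrong. A similar rate in all twelve argues against the odd wrong sire or swapped tube.

The quickest test is to bin the error rate by the lowest GQ in each trio, using only biallelic autosomal SNPs. The pattern points to the cause:

- If errors fall steeply as GQ rises, it's depth. Set genotypes with GQ below 20 or DP below 8 to missing and recount. I'd expect well under 1%, though you'll lose a good share of sites. VariantFiltration only labels genotypes unless you add --set-filtered-genotype-to-no-call.
- If confident errors cluster in particular places and recur across trios, suspect mismapping in repeats or copy number variants. Mask poorly mappable regions, unplaced scaffolds and sites above about twice the mean depth, and drop sites where pooled heterozygote allele balance lies outside roughly 0.3 to 0.7.
- If restricting to autosomes removes much of it, males were being scored as diploid on X. In PLINK, use --chr-set 18 and supply the sexes.
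- If confident errors remain genome-wide, check for a systematic pedigree or labelling mistake, such as shifted rows. In KING, each parent and offspring should show kinship near 0.25 and almost no opposite homozygotes.

Check the denominator as well, because a rate over sites variable within a trio runs higher than one over all cohort sites.

If masking costs too much data, run CalculateGenotypePosteriors with the pedigree, or refine from genotype likelihoods with Beagle 4.1. Pedigree priors reduce Mendelian errors by construction, so judge the result against chip genotypes if you have any. If the goal is de novo mutations, top up to about 30x, since at 10x false candidates will swamp the few dozen real ones per piglet.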